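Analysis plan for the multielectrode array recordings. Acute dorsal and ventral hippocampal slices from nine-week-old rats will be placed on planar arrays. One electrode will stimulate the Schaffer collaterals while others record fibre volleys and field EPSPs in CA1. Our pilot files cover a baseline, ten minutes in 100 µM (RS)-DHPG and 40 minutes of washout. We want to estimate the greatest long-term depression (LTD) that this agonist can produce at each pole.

Such recordings arise from two properties of the tissue, its sensitivity to DHPG and its capacity for depression. At 100 µM, LTD is only about half-maximal, so both shape the signal, however many electrodes are averaged. Expect an EC50 near 120 µM dorsally and 70 µM ventrally.

We will therefore assign separate slices to vehicle, 10, 30, 100, 300 or 1,000 µM, adding 3 mM for dorsal tissue. Input/output curves taken before treatment and after 40 minutes of washout will give the gradient of EPSP slope against fibre volley amplitude. Each slice contributes one value, LTD (%) = 100 × (1 − gradient after / gradient before).

We will fit LTD = maximum × C^h / (EC50^h + C^h), with concentration C and free Hill slope h, and compare maxima and EC50 values separately by extra sum-of-squares F tests. Because the expected range rests on limited evidence, we will report a maximum only if the top two concentrations agree and the plateau is well constrained. Millimolar responses must also show stable volleys and be prevented by combined mGlu1 and mGlu5 antagonists.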